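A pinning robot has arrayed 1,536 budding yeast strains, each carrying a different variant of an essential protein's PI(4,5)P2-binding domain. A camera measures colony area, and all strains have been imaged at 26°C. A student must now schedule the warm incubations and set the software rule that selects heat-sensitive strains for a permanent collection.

**1. The usual rule selects strains that fail on a single 37°C plate. What is its flaw?**

It assumes that defects always deepen with heat. A variant altered near its lipid pocket can fail at 35°C but grow at 37°C, perhaps because hotter cells contain more PI(4,5)P2. The software would reject that useful strain.

**2. What should the student program instead?**

She should pin the entire array to 26°C, 35°C, and 37°C, image it after two days, and compare areas with wild type on the same plate. Strains that grow at 26°C and fail at either warm setting are selected. She then retests them at 26, 30, 35, and 37°C in checked incubators, repeats reversals, and adopts each strain's worst temperature as restrictive.

**3. Could she save plates by adding 35°C only during confirmation?**

No, because strains that fail only there would never reach confirmation. Reversal is known from just a few related alleles, so its frequency in her array is unknown until she compares both warm plates for every strain.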